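You might read a table of antifungal peptide potencies in buffer and assume that the winner will also win in growth medium. It can lose badly. Some peptides weaken in medium while close relatives hold up, probably partly because of salt tolerance, so no single dose correction serves them all.

Now consider testing biscuits for egg. An antibody assay may detect most of a large amount but only a small share of a trace. Nobody knows why. Correct a trace reading with the concentrated reference, and you can wrongly clear the batch. These cases share a mistake in reasoning: a calibration is extended to something it never described.

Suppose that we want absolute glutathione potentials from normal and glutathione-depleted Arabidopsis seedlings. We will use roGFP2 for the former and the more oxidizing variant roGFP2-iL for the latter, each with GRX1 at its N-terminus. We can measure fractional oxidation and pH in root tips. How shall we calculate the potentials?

Notice that our tools are modified versions of the ones with familiar constants. Use those constants, and we assume away whatever the modification does. The free sensors are our concentrated reference, and the fusions our trace samples. And as with the peptides, one correction may not suit both. Here the borrowed midpoints would push results toward oxidizing values, though only measurement tells us that.

You may object that glutaredoxin is a catalyst. Yes, but attaching it also changes the protein, possibly by strain. On limited evidence, roGFP2 moves from about −278 to −290 mV, so the customary −280 costs you about 10 mV. The iL variant moves from about −238 to −243 mV, a gap comparable to its uncertainty. So titrate each fusion beside its free form for 2–3 hours in degassed pH 7.0 buffer, using DTT for roGFP2 and dihydrolipoate/lipoate for iL. Calculate with each fusion's own midpoint, and correct for pH.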